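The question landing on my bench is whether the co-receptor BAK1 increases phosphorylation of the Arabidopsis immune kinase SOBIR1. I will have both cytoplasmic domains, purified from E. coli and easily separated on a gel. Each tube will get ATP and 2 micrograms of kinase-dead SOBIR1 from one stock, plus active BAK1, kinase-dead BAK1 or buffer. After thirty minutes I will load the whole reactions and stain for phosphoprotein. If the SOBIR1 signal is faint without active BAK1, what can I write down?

Every tube gets its SOBIR1 from my pipette, in the same amount and from the same stock. That decides how I can read a faint band.

I would be warier if I were removing BAK1 from leaves. In Nicotiana benthamiana, silencing the BAK1-like co-receptors leaves less transiently overexpressed Arabidopsis SOBIR1, along with weaker immune responses. There I would have to measure the receptor before blaming signalling. My reactions, though, don't depend on a plant making the protein or on a cell keeping it intact, so that problem has no way in.

I can run this as an ordinary kinase assay. I'll dispense a master mix, start and stop the reactions together, and compare the phosphoprotein signal at the SOBIR1 position across replicates. The buffer tube gives me the background, and kinase-dead BAK1 tells me whether any increase needs catalytic activity.

If only active BAK1 lifts the signal above background, I'll write that its cytoplasmic domain phosphorylates that of SOBIR1 in vitro. I'm setting up the tubes as planned.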